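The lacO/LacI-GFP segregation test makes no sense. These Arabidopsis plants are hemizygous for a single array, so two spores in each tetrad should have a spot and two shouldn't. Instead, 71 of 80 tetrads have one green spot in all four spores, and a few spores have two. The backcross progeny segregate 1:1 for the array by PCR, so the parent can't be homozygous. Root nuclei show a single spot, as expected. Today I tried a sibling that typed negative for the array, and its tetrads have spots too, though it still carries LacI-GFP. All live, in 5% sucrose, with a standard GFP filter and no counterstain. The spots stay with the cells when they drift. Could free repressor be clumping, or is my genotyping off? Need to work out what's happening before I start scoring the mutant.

The spots are almost certainly not the array, and your genotyping is probably fine. Even a mistyped hemizygous sibling should give 2:2, and the backcross rules out a homozygous parent. There are three things to consider:

- My best bet is autofluorescence. Arabidopsis meiocytes, tetrads and young microspores can each carry one green dot, even without a transgene, until the mid-uninucleate stage. This may not hold everywhere, so check your own wild type. Spores with two spots may show the dot plus the array, which could be too faint elsewhere, especially with 35S, which is weak at this stage. Fresh anthers and a narrow emission band, around 500 to 530 nm, cut background but may not remove the dot.
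- Next is free LacI-GFP, either clumping or collecting in the nucleolus. All four spores inherit protein from the meiocyte, whatever their genotype. The fix is lower expression, from a weaker line or a single copy of the reporter.
- The spot could be the whole nucleus filled with unbound GFP. That would be a few microns across, whereas an array should be a point under about a micron. Shorter exposures and a 63x or 100x oil lens may reveal the real focus inside it.

The quickest test is to image tetrads from plain wild type, the array-negative sibling and the hemizygote at identical settings, in both green and red channels. Spots in wild type mean autofluorescence, while spots only in the LacI-GFP plants implicate the reporter. Then fix some anthers in 4% paraformaldehyde for 15 to 20 minutes and add DAPI at about 1 µg/ml to see whether the spots are cytoplasmic, nucleolar or on chromatin. Take z-stacks at 0.3 to 0.5 µm steps so you don't miss a faint true focus, and check the sibling's roots, where an array-like spot would justify retyping it.

If wild type has the dot, try late uninucleate spores (enlarged and vacuolate), provided your reporter is expressed then. They will have separated, so you need qrt1 to score them as tetrads.

Hold off on the mutant until blind scoring gives 2:2 in the hemizygote (1:1 in free spores) and no array-like foci in the sibling. If you can't get there, use FISH against lacO or, if you only need segregation, pollen fluorescent tagged lines in a qrt1 background.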